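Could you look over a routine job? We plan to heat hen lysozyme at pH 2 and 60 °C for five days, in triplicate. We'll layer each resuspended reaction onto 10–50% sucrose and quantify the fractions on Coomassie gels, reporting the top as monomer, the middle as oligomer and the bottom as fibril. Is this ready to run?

Each of your labels rests on how far material travels. Whenever different particles travel equally far, the familiar one tends to get all the credit. In plasma, for example, a fatty-acid-linked oligonucleotide runs in an albumin-sized peak even without albumin, possibly because similarly sized proteins carry it.

Your bottom fraction could be equally ambiguous. Dense γ-synuclein oligomers can accompany fibrils into 50% sucrose, although they remain in the supernatant after 30 minutes at 100,000g in plain buffer. For lysozyme this is only a suspicion, but it would make fibrils read high and oligomers low.

Add that sucrose-free spin before you go ahead, confirming that it clears preformed lysozyme fibrils. Quantify fibrils as the difference between unspun sample and supernatant. Then run the supernatant on your gradient at 113,000g for 4 hours, with fresh monomer in parallel, and score anything below the monomer zone as oligomer. Inspect the pellet and bottom fraction by electron microscopy, and lengthen the first spin if short fibrils have escaped it.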